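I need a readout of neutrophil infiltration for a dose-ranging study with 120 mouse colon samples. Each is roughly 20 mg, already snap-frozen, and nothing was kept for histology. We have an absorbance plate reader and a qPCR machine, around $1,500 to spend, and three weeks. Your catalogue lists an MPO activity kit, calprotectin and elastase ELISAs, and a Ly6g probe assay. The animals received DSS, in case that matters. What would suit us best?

The MPO activity kit suits you best. It is the standard neutrophil readout for DSS colitis, works on frozen tissue and needs only absorbance. Duplicates with standards will take about four plates, so check that total against your budget.

1. Pilot a few control and severely affected samples at several dilutions to find the linear range. Spike one with MPO standard to check for inhibition.
2. Weigh each piece frozen and homogenise it cold in the kit buffer, typically at 10 to 20 volumes. Extraction needs detergent, classically 0.5% HTAB. Avoid azide, which inhibits MPO.
3. Spin at about 12,000 g for 15 minutes at 4°C. Assay that day and freeze spare aliquots at −80°C.
4. Balance dose groups across plates, with a pooled lysate on each. Read kinetically if the kit allows, and normalise to tissue weight or protein.

Haem proteins and eosinophil peroxidase can add signal, so note bloody samples and check a subset with an MPO inhibitor.

If the pilot shows substantial interference, switch to the elastase ELISA. Calprotectin is sensitive but also comes from monocytes and inflamed epithelium, making it better for overall inflammation. I would skip Ly6g qPCR because distal colonocytes also express the gene, so it may track surviving epithelium more than neutrophils. Residual DSS also inhibits reverse transcription and PCR, adding a lithium chloride cleanup to 120 extractions.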